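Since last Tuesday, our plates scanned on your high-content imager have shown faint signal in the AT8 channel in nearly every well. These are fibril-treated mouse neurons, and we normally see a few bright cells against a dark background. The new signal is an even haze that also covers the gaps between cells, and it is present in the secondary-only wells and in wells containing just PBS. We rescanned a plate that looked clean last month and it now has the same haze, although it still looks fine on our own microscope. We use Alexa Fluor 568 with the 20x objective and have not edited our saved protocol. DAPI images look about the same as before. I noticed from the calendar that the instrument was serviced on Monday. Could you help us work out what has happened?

The likeliest cause is a change to the 568 light path during Monday's service. Your PBS wells and rescanned plate point to the instrument, so there is no need to restain.

A wrong or poorly seated emission filter or dichroic could be leaking excitation light. Alternatively, the service may have changed illumination power, gain, background correction or confocal mode, even with your protocol untouched.

Please compare the metadata from both scans of the old plate, then take images without a plate, with excitation on and off. Haze only with it on suggests a filter leak, while haze in both suggests camera offset or stray light.

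Send us those images so we can have the engineer check that channel. Meanwhile, keep your plates dark at 4°C and rescan once the old plate looks clean again.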